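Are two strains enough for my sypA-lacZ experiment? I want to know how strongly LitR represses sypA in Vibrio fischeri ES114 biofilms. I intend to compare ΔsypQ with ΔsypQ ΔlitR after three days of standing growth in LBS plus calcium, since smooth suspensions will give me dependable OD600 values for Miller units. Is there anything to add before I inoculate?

Miller units come from the cells that enter your pipette and release their enzyme, so they reflect recovery as well as expression. Deleting sypQ makes recovery easy, but it also changes the measured LitR effect. Under your conditions, losing LitR roughly doubles sypA reporter activity in ΔsypQ and adds very little in matrix producers. Nobody knows whether biology or sampling is responsible.

Add wild type, ΔlitR and a promoterless control. Assay your normal aliquots, then lyse everything left, including pellicle and wall growth. Confirm lysis by microscope, assay, and divide activity by protein. This harvest is a sensible first remedy, though it still lacks validation.

Now calculate ΔlitR over wild type, and the double mutant over ΔsypQ. Surviving clumps or signals near the control leave the question open, so improve the assay and repeat. If the whole-culture ratios match, carry on with your two convenient strains. If they differ, report the whole-culture ratio from the pair that still has sypQ.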